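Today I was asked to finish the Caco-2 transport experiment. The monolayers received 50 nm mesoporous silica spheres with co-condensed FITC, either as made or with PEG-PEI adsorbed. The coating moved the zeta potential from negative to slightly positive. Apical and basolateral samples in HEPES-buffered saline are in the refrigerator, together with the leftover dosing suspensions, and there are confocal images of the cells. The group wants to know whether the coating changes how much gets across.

The routine approach would be to read the samples directly against one particle standard curve. Its flaw is the assumption that coating leaves brightness unchanged. PEG-PEI can cut the signal roughly 5- to 20-fold, and for spheres this small I should plan on 20-fold. Equal transport could look like almost complete blockage.

The positive zeta potential tempts me to predict brighter fluorescein, but it says little about conditions inside the pores. PEI may trap protons there, although amine quenching and dye loss are also possible. Evidence for the range is limited, so I will check our batch.

First, I need bare and coated particles at the same silica concentration, with the bare ones given identical incubation and washes. I will retain the supernatants and check them for dye. One gain must cover both readings, from which I get R = (coated − blank)/(bare − blank).

Next comes the part that decides the transport result. Each dosing suspension gets its own dilution series in the transport saline. I will mix standards, blanks and samples with an equal volume of 2 M NaOH, giving 1 M, and rock them overnight. With the silica dissolved, the dye is in a common alkaline solution and is easier to detect. I will excite at about 490 nm, collect at 520 nm and use concentration = (signal − blank)/slope, always with the matching curve.

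I will digest the pair used for R as well. If R climbs towards 1, the dimming was probably environmental. Any remaining shortfall suggests lost label.

Two limits belong in my report. A faint basolateral signal could be leaked dye, since digestion counts all of it. Also, the confocal intensities cannot give an uptake ratio, even with R, because intracellular pH alters emission again. Brighter cells with coated particles would be qualitative support for greater uptake, to be confirmed with a pH-insensitive label.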